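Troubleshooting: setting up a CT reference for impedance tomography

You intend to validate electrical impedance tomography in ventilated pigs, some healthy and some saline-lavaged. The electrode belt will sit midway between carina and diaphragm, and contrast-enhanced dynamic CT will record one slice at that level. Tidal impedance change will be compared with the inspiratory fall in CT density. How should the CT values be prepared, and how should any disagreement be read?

The usual first attempt is to treat the CT fall as the tissue's true change and blame any mismatch on the impedance device. However, lung moves through the CT plane. In pigs imaged this way, density increases towards the head by around 3 HU per millimetre, so inspiration probably draws denser tissue into view and reduces the apparent fall. A few millimetres would amount to roughly 5–15 HU.

Laboratories do not all see this pattern, so test your reference even if your preparation is identical.

1. Choose a few animals from each group. During ventilation, acquire three neighbouring 5 mm slices simultaneously, centred on the comparison plane.
2. Apply the contrast protocol and segmentation planned for the validation, so that the profile describes your actual measurement.
3. Compare the three mean densities, keeping breath phases apart and healthy animals apart from lavaged ones. Pooling could conceal a difference between groups.
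4. Track an airway bifurcation to verify caudal movement on inspiration.
5. Interpret the profile. Given caudal movement, a cranial increase means that CT probably understates the tissue's fall, and a cranial decrease means that it may overstate it. A flat profile gives little reason to blame motion.

Avoid rescaling the reference. Nobody has established that removing gradient times displacement yields the tissue's own change. Expect the slice's fall to be some 40 HU smaller than that between whole-lung breath holds, but do not add this back. Much of it could reflect extra recruitment and collapse during holds, or different inflation at this level.

The belt also senses a much thicker region than the CT slice, and the steps above do not test agreement with that region or the whole lung.

Compare impedance with the uncorrected fixed-plane fall, and leave the device's calibration alone if that mismatch is your only evidence. Describe the reference as probably conservative only for groups with a cranial increase and caudal movement.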